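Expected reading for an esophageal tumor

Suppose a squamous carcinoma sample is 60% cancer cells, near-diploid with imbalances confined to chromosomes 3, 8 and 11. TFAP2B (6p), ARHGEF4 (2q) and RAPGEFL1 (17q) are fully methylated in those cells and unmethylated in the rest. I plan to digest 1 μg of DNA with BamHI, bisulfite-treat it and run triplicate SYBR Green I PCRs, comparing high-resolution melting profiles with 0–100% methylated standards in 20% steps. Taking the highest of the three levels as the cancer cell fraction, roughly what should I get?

Let's start by counting alleles in 100 cells. The 60 cancer cells contribute 120 methylated copies of each marker, and the other 40 contribute 80 unmethylated copies. That gives us 120 out of 200, or 60%. Gains or losses at a marker would shift this ratio, but our markers lie on chromosomes 6, 2 and 17, away from the imbalances.

Next we ask whether the measurement preserves that ratio. BamHI is insensitive to CpG methylation, so it fragments both populations alike. PCR can favour one bisulfite-converted sequence over the other, but mixed standards processed the same way share that bias. Our sample is a mixture of fully methylated and unmethylated molecules, just like those standards, so the comparison is fair.

Does taking the highest of three readings inflate the answer? It does slightly, because we select the most positive error. If each reading scatters by roughly five percentage points, the maximum averages about four points high, which is small beside our 20-point steps.

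We should therefore see all three profiles close to the 60% standard and estimate a cancer cell fraction of about 60%.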